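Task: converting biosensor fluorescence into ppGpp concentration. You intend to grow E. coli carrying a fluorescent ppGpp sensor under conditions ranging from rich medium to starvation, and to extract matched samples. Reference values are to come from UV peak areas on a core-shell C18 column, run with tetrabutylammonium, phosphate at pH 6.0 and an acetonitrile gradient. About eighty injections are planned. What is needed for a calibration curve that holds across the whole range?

**Fix the reference first.** Its errors will pass into every later sensor reading. With this ion-pair method, resting ppGpp is generally invisible and starvation-induced ppGpp separates badly, so both ends of the curve suffer.

Use a 5 µm strong anion-exchange column, 4.6 × 150 mm, at 26 °C. Pump 0.36 M NH4H2PO4 (pH 3.4) with 2.5% acetonitrile at 1.5 mL/min, and monitor 252 nm. The lowest points require roughly 5 OD600 units of cells. Retention shortens as the column ages, so confirm the peak with spiked lysate every 10–20 runs.

**If ppGpp divides into sharp and flat parts on C18, wash before replacing.** This happens after 30–50 runs on at least one core-shell type, well before its quoted life of around 250. Provided the column accepts pH 8.0, rinse with mostly water, wash with 50 mM EDTA at that pH, rinse again and re-equilibrate. Repeat routinely.

**If the peak looks good again, still use the other column.** Washing repairs shape without making the areas dependable. Fit fluorescence against the anion-exchange values only.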